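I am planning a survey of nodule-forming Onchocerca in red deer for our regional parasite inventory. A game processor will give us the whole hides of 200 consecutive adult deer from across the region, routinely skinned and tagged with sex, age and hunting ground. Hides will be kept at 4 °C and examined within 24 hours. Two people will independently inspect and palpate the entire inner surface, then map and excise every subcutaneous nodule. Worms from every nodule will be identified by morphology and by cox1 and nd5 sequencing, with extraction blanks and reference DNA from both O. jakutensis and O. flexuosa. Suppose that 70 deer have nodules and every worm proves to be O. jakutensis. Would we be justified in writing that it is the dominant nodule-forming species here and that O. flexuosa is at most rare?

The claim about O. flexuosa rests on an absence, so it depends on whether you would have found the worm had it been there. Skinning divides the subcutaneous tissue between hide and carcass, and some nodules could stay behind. Would the two species be left behind equally often? Calling both subcutaneous does not answer that. There is some experimental evidence that O. jakutensis nodules adhere to the hide, whereas O. flexuosa nodules mostly remain in the fascia of the back muscles. How complete that separation is has not been well measured, but your chance of detecting an O. flexuosa infection on a hide could be close to zero.

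Your 70 positive deer could therefore come from a population in which O. flexuosa is common, even in those same animals. Two examiners and two genes cannot identify a nodule that never reached the laboratory, and a confidence limit based on 200 hides would be misleading.

So no, neither claim would be justified. You could write that O. jakutensis was confirmed in 35% of the deer and that O. flexuosa was not adequately sampled. To compare them, arrange to inspect each matching carcass before trimming, searching the fascia from shoulder blades to sacrum and over the thighs. Record which surface each nodule came from, and identify the worms as you planned.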